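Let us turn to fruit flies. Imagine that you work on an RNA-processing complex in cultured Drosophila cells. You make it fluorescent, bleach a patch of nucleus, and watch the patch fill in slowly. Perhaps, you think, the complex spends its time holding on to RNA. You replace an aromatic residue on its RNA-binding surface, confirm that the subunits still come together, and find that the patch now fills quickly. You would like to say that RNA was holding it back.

What else might you have broken? Processing factors often associate with RNA polymerase II, which moves slowly when engaged on chromatin. Weaken that contact and your complex can speed up whether or not RNA binding matters. Seeing the subunits together tells you nothing about their grip on an outside partner.

So here is the experiment I most want you to remember. Pull down the normal and altered complexes by a subunit you have left alone. Probe for the other subunits and for the cell's own polymerase, since a fragment of it could miss contacts. Ask, over several replicates, how much polymerase you get per complex. If that falls, your mutant cannot separate the two explanations, and you should look for one that keeps the association.

You also have to prove that you broke what you intended. Measure RNA binding directly, and measure processing, with wild type beside it. Do this even for a published mutant, because the same substitution can behave differently between labs.

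Now return to the microscope, with GFP on the untouched subunit and an incomplete, mobile complex as your fast standard. Try bleaching about 1.4 square micrometers and taking a frame every 0.4 seconds for half a minute. Those settings come from human cells, so check that your curves level off. Aim for thirty cells spread over three transfections.

Subtract background from both the spot and a reference region, take their ratio, and scale it to one before the bleach. For a uniform circle, multiply the squared radius by 0.22 and divide by the half-recovery time. That is your apparent diffusion coefficient. Plot every cell, because the quickest may be missing a subunit.

Suppose your new mutant cannot bind RNA, keeps the polymerase and moves normally. Then RNA binding probably is not the main brake, though this average could hide a small working fraction.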